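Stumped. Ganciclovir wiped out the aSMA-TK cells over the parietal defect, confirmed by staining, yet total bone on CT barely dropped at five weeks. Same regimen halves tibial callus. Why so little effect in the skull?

My best bet is that you spared the main source of new bone, and total CT hides the loss elsewhere. Tibial callus comes from a rapid expansion of aSMA-positive periosteal progenitors, ideal targets for a system that kills dividing cells. In a small adult mouse parietal defect, aSMA cells mainly supply the outer surface and leading edge, while most new bone tends to form along the dura. If total bone also includes the old rim, even halving outer and edge bone changes little.

Start with the sections you already have, since your transgene and defect may behave differently. On central H&E sections with at least 0.5 mm of flanking bone, use the cement line to trace new bone separately at the outer surface, leading edge and dural surface. Measuring only inside the hole misses surface bone. Less outer and edge bone with preserved dural bone supports another cell source, while very little new bone in controls means the model cannot show much loss.

Two other explanations are worth checking, in this order:

- The cells may have recovered. Quiescent progenitors survive ganciclovir and can repopulate after dosing stops, so a schedule suited to callus may end too soon. Look for returning aSMA cells at five weeks, scan earlier and extend dosing if tolerated.
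- Ablation may have missed the osteogenic cells. Much of the lost staining could represent wound myofibroblasts. Stain for Osterix along the rim and dura before considering a dose change.

Next time, I would make new bone at the ablated sites the primary outcome, scan just after surgery and at two and five weeks, dose throughout, and include ganciclovir-treated TK-negative littermates. Watch body weight during prolonged treatment. Calcein at two weeks and alizarin at four, read in undecalcified sections, will help reveal an early delay followed by catch-up. If controls heal poorly, use a defect of about 1 mm, keeping the dura intact and the distance from the sutures constant.

If the effect stays small, trace with aSMA-CreER and a reporter, giving tamoxifen around injury. Few labeled osteocytes in new skull bone, scored by compartment, against many in callus, would support a real difference between sites.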